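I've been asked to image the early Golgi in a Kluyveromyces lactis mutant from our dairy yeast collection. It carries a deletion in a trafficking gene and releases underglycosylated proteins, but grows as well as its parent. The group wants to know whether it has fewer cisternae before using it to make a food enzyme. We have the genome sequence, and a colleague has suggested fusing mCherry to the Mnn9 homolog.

Golgi enzymes hold their position by being carried backward continually, so their fluorescence reflects recycling as well as the presence of cisternae. In this mutant, fewer Mnn9 spots could just mean poor retention, even with a tiny tag. Glycosylation is also already impaired, so the fusion might be intolerable despite the good growth.

Both concerns come from Saccharomyces ecm9Δ in one background, and I don't know whether they carry over to this species. Still, changing targets now costs little. I'll exclude the Mnn9, Anp1 and Vrg4 homologs and ask whether anyone has tagged an unrelated Golgi membrane protein in this strain. Otherwise I'll look for a homolog of Yol107w, which ecm9Δ tolerates with 3×EGFP, and treat it as untested.

Both strains will be transformed together, with a locus we know accepts tags as the control. If the candidate alone fails, just in the mutant, I'll replace it. I'll establish its location against Anp1 in the parent, compare it with Sec7 in each strain, and measure overall and punctate signal. Any shortage of cisternae must also vanish when I restore the gene.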